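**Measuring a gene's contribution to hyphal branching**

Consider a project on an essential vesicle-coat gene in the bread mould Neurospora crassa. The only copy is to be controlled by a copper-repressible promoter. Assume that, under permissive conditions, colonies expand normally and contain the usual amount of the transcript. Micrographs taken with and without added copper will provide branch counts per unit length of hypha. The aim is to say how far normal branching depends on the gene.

The experiment requires the wild-type parent, the conditional strain, and an add-back made by integrating the gene with its own promoter and terminator into that strain. Count branches in each, with and without copper, at a dose verified to reduce the transcript while mostly preserving growth.

The conditional strain alone reveals only the damage added by repression, and it may begin partly defective. This happens with Tet-off ARF2 in Candida albicans, where size and hypha formation are abnormal despite ordinary growth and transcript levels. Its extension to other genes, promoters and fungi remains open, hence the check.

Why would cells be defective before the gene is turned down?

The regulated ARF2 allele supplies too little function, since a native-promoter copy restores size and shape. The reason is unsettled. Lost native regulation is one possibility. The missing second allele is another, although normal transcript levels argue against it. An add-back restores both and cannot separate them.

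You can act without knowing. Accept the permissive culture as a control if its branching matches wild type. Recheck strain and constructs if a difference resists rescue. If it is rescued, attribute it to the gene and report both conditions against wild type.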